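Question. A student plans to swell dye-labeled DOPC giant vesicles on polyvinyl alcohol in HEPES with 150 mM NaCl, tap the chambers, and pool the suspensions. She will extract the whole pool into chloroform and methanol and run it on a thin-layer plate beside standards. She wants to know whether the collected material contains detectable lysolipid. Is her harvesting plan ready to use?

Model answer. The plan jolts material off a surface under conditions that make it grow tightly packed, and such material tends to detach in groups. At this salt concentration, DOPC forms crowded hemispheres on the film, so her taps will release clusters. An experiment needing isolated vesicles would have to use little lipid and gentle pipetting instead.

Clustering can mislead only if the measurement depends on how the membranes are arranged. Here the entire collection is extracted into solvent, which destroys clusters and single vesicles alike. The plate reports which lipids were present, regardless of whether their membranes once touched.

The harvest is therefore suitable as written. She should swell for about an hour, tap, pool and extract, then compare her lane with the DOPC and lysolipid standards.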